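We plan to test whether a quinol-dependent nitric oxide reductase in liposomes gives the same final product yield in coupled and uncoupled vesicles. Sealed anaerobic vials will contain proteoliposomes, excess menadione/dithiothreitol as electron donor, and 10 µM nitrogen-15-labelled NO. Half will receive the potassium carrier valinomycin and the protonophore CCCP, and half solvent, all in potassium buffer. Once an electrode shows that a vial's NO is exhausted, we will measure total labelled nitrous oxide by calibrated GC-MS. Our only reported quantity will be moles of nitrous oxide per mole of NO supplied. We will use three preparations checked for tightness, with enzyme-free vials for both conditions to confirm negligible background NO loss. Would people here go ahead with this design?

The reported quantity is an endpoint yield. The known reaction consumes two NO per nitrous oxide, so complete conversion should give 0.5 mole per mole supplied. A membrane gradient could change the speed without changing that ratio. Equal yields are therefore expected, and the issue is whether they could also appear if coupling really did alter the products.

Chemical reduction by menadione and dithiothreitol could make both arms look alike by bypassing the enzyme. However, enzyme-free vials cover both conditions and would expose this, along with leakage or appreciable consumption by the electrode. The isotope label excludes ambient nitrous oxide, and calibrated measurement of the total accounts for partitioning into any headspace.

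Unequal rates, substrate inhibition and mixed enzyme orientation would complicate a kinetic comparison. Here the donor is in excess and each vial runs to NO exhaustion, so these mainly change the waiting time. The endpoint cannot establish whether the enzyme is electrogenic, but no such claim is proposed.

The remaining route to false agreement is that both arms share much the same energetic state. Leaky coupled vesicles are addressed by the tightness checks. Incomplete uncoupling is not necessarily addressed. As a matter of known chemistry, CCCP reacts with thiols, and compounds such as dithiothreitol can weaken or reverse its uncoupling action. Valinomycin would still remove the voltage in potassium buffer, but a pH gradient could persist, since even modest turnover can shift the pH of a tiny lumen. How much CCCP survives depends on concentration, pH and time, so this is a risk rather than an established failure. Neither the yield nor the blanks would reveal it.

The design should go ahead, with the tightness check extended to confirm that valinomycin and CCCP still collapse an imposed pH gradient after a full assay's duration in the donor mixture. If they do not, nigericin can replace CCCP. With uncoupling confirmed, yields close to 0.5 in both conditions are very likely and would answer the question as posed.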